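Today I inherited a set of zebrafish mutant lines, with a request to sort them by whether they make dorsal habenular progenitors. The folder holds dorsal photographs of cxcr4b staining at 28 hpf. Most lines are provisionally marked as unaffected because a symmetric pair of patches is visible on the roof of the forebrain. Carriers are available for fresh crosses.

What would a mutant with no progenitors look like in these photographs? It could look just the same. Pineal projection neurons express cxcr4b on both sides at 28 hpf, while habenular expression amounts to a few cells on the left, if any. I'll change those entries to "epithalamic signal retained, probably pineal; habenular progenitors undetermined".

I need two collections per cross, reared at 28.5°C and adjusted for any delay. The important one is at about 36 hpf, for fluorescent cxcr4b with HuC/D and a nuclear dye. In dorsal confocal slices, I'll draw the pineal boundary first and then judge each habenula. Anatomy has to decide, because both structures contain HuC/D-positive neurons. The timing rests on limited evidence, so I'll verify that virtually all my stage-matched siblings have habenular signal.

The second collection is for brn3a at 48 hpf, scored without the adjacent tectum. If a line loses both habenular markers while keeping retinal cxcr4b and tectal brn3a, I'll list it as a likely early progenitor defect.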